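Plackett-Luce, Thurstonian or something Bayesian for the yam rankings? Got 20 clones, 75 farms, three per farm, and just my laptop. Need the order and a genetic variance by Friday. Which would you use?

I would use a Bayesian Thurstonian model with clone as a random effect. It gives the order and the genetic variance in one fit, and should run in minutes on your laptop. Each clone appears on only about 11 farms, so you need the shrinkage to restrain lucky winners.

First check that the clone names are consistent and that shared farms link all 20 clones. In Stan, give each farm an ordered vector of three latent values, worst to best, each normally distributed around its clone's effect with the residual SD fixed at 1. Draw the clone effects from a normal distribution with mean zero, using the non-centred form and a half-normal prior of scale 1 on their SD. Leave out farm effects, which cancel within rankings. Run four chains of 2,000 iterations, looking for R-hat below 1.01 and no divergences.

Order the clones by posterior mean and give each one's probability of being in the top five, since neighbours will rarely be distinguishable. Square the SD draws for the genetic variance, and report the median and 95 percent interval. Expect that interval to be wide, and refit with prior scales of 0.5 and 2 to see how much it moves. The variance is relative to the residual, which includes clone by farm interaction, so it has no yield units.

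Run the PlackettLuce package in R today as well. It is the easiest route if the order alone will do, and should broadly agree, which also catches reversed rank coding. Don't quote the raw variance of its log-worths as genetic variance, because that includes estimation error.

If Stan isn't working by midweek, take the variance of the centred log-worths and subtract their average squared standard error. Label that as a rough estimate on the Plackett-Luce scale. Dividing by 1.645 gives only a crude Thurstonian equivalent, since the factor varies with genetic spread and replication. A negative result means these data cannot resolve the variance that way.

Before using that fallback, look for clones that nearly always come first or last, whose huge standard errors can swamp the subtraction. An inverse-variance weighted mixed model on the scores nearly ignores those extremes, so with 11 farms each it also tends to underestimate, especially if the genetic SD is around twice the residual SD or more. Deleting them trims the spread too. If their errors are huge, keep them in and report only the order until Stan works or you have more farms.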